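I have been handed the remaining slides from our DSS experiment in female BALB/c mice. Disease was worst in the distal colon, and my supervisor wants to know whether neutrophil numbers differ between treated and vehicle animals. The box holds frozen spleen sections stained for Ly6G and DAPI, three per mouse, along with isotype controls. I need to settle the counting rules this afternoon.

The usual approach is to call every nucleated Ly6G-positive cell a neutrophil, and its flaw is that any other cell expressing the protein gets counted too. That matters in mouse distal colon, where absorptive epithelial cells stain strongly even without inflammation, unlike their proximal counterparts. For sections of that tissue, I would need an independent marker such as neutrophil elastase, plus EpCAM to exclude the epithelium.

These slides are spleen, however. They contain no colonocytes, whatever was happening in the bowel, and Ly6G remains a sound neutrophil marker here. The existing stain will do.

I will code the slides so that I cannot see the groups, check background on the isotype controls and hold the threshold constant. I will sample red pulp fields systematically, count Ly6G-positive cells with a nucleus and divide by the area examined. A look at nuclear shape in a few fields will serve as my routine segmentation check. Then I will average the three sections to give one value per mouse and compare treated animals with vehicle controls.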